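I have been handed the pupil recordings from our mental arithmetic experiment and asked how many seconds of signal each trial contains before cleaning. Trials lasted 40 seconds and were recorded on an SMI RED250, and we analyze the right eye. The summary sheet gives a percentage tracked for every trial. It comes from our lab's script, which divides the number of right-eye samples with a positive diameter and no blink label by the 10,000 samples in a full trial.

Most people would multiply the percentage by the trial length, and here that is correct. It would mislead me if the figure were SMI's own tracking ratio, which does not count time labeled as blinking as lost, even when the supposed blink is a long dropout. Our script, however, counts actual pupil samples in the eye we analyze, so blinks and dropouts already lower the percentage. I will multiply each fraction by 40 seconds, so that 90% becomes 36 seconds, and report that as measured time before cleaning.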